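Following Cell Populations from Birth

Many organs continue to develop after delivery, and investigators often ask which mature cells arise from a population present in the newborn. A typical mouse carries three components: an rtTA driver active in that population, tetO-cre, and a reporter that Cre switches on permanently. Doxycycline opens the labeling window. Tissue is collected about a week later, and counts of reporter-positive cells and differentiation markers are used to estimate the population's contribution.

Induction should begin with a dose given directly to the newborn. Although medicated chow is effective in pregnancy, a nursing pup receives the drug only through milk, probably in inadequate amounts. The resulting sparse label understates the lineage's contribution. An injection given to the dam depends on the same route.

Withhold doxycycline during gestation to avoid marking embryonic lineages. At P0, administer 100 mg/kg intraperitoneally to each pup. The volume in microliters equals dose (mg/kg) × weight (g) ÷ concentration (mg/mL). From then until collection, provide the dam with chow containing 625 mg of doxycycline per kilogram. Label accumulates throughout this interval.

Efficiency is the fraction of driver-expressing cells that carry the reporter, whereas fate is the fraction of labeled cells that carry a differentiation marker. Fate proportions can look convincing even when efficiency is poor, so both must be measured, with undosed animals establishing background.

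Evidence for the superiority of injection is qualitative and comes from Pdgfra-expressing lung mesenchyme. For other drivers or organs, a pilot should establish whether maternal dosing suffices.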